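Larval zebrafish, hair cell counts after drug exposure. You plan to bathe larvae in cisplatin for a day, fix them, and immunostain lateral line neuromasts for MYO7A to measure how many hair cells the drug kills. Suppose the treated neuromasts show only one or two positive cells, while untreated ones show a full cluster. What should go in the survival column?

Recount before entering a number. In neonatal mouse cochlear explants, a day of very high-dose cisplatin leaves MYO7A barely detectable although nearly all hair cells remain. Whether zebrafish share this behaviour is unsettled, so treat missing stain as ambiguous. Add phalloidin and Hoechst, then count the same treated and control neuromasts twice, once by MYO7A and once by actin structure plus intact nuclei. Agreement means MYO7A is adequate for that exposure. If structural counts are higher after treatment, enter those, and confirm by washing out the drug in parallel larvae and looking for persisting cells that regain staining.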